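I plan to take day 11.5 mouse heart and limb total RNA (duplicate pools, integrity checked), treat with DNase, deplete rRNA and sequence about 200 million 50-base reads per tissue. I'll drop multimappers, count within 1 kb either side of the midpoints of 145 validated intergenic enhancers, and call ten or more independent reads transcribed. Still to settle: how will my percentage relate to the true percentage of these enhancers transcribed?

The measured percentage can be pushed up by reads unrelated to enhancer transcription, or down by real transcripts that fail to reach ten reads.

Background deserves a calculation at this depth. The mouse genome holds roughly 1.3 million 2 kb windows. If 1% of 200 million reads were scattered uniformly, each window would average about 1.5 reads and would almost never reach ten. Scattered reads would need to approach 5% of the library to pass a substantial share of windows. That is unlikely after effective DNase treatment, since most reads come from exons, introns and residual structural RNA. Readthrough from nearby genes or unannotated transcripts could carry a few windows over the threshold, but this is local and usually recognisable as coverage continuing beyond the enhancer.

Missed transcripts are likely to matter more. Enhancer RNAs are scarce and short-lived, and a developmental enhancer is often active in only part of a dissected tissue. As a rough estimate, 100 million usable reads drawn from a billion nucleotides of non-ribosomal RNA per cell give 100 reads for a 1 kb transcript at one copy per cell. The same transcript confined to 5% of cells gives about five and is missed. Many real enhancer RNAs could lie near or below that limit. Dropping multimapping 50-base reads, collapsing duplicates and ignoring transcription outside the window all reduce counts further.

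The reported percentage will therefore most likely underestimate the true percentage, and is best presented as a conservative estimate of the fraction transcribed in these tissues at this stage. An enhancer below ten reads is undetected, but not shown to be silent. Matched intergenic control windows will quantify the small false-positive contribution, and subsampling the reads will show whether detection is still rising with depth.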